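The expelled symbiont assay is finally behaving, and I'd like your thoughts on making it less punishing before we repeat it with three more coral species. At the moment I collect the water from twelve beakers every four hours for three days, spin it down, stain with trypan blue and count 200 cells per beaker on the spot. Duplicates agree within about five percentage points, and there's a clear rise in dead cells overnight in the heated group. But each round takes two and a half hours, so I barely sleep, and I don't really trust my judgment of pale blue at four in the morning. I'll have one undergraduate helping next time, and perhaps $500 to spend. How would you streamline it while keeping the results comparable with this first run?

I'd keep the four-hour collections and spin, but fix the pellets in 10% formalin and stain and count by day. Symbionts fixed alive can still exclude trypan blue during a five-minute stain, while those already dead turn blue.

This isn't widely tested, so first split a dozen samples spanning low to high mortality, and count them fresh and after your longest planned storage. Include healthy and heat-killed cells from each species, which should stay brown and turn blue respectively. Agreement within your existing five points, without consistent bias, is good enough.

- Buy formalin and spare counting chambers and tubes, and dispense fixative in a fume hood.
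- Spin samples together, but stagger staining so that each gets the same time in dye.
- Split the day into two shifts of three rounds, with tubes labeled beforehand. Each shift covers both treatments.
- Fix every round, day and night, so that preservation can't mimic your overnight rise.
- Score under coded names, using shared examples of pale blue, and both score about 10% to check agreement.

If fixed and fresh counts disagree, photograph freshly stained cells and score them in daylight. Spend about $250 on an eyepiece camera, or much less on a phone adapter. Lock the exposure, white balance and lamp setting. Photograph enough fields for 200 cells, plus a few spare, starting each beaker with a picture of its label. Check photo counts against eyepiece counts beforehand.

If it's still too much, stagger the species and drop a daytime round, pooling the first run's intervals to match, though dead cells may disintegrate during longer waits. Avoid refrigerating unfixed samples for morning staining unless you've validated it, since cells can die in storage.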